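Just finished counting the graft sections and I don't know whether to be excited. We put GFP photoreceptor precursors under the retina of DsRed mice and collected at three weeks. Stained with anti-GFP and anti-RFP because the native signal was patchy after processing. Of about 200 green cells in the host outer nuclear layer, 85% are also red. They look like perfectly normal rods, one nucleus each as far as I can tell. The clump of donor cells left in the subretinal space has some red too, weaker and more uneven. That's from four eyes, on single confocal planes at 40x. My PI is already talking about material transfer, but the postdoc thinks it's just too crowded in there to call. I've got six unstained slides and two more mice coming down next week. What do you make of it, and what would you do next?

Your PI may well be right, but check the anti-RFP first. Some rabbit anti-RFP antibodies also recognize EGFP, which could explain both your 85% and the red in the donor clump. Many are specific, so stain GFP-only retina exactly like your grafts. If it turns red, and omitting anti-RFP removes the signal, replace that antibody and recount.

If it's clean, transfer is likely. Most green cells in the host outer nuclear layer after these grafts are host rods that have acquired donor protein. Single nuclei argue against classical fusion, and red in the graft could reflect exchange the other way.

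The postdoc has a point about the number, though. Rods have such thin cytoplasm that red neighbors can make a donor cell look double positive. Reimage your existing slides with a 63x oil objective, sequential channels, a 1 Airy unit pinhole and 0.3 µm steps. Look for matching signal filling the inner segment, where there is more cytoplasm, and report percentages per eye.

Use two spare slides, omitting one primary from each while keeping both secondaries, to check for secondary cross-reaction and bleed-through, remembering that native fluorescence will remain. Leave a third unstained to check the graft for autofluorescent macrophages and debris. On a fourth, detect anti-RFP in far red to compare it with native DsRed in the same cells.

Next week, fix one grafted eye lightly (4% PFA, one hour) for native fluorescence. Dissociate another with papain, after removing the subretinal clump, and image single cells unstained, which eliminates crowding. Uninjected DsRed retina mixed with GFP retina before digestion controls for stuck debris.

To establish whose nuclei these are, use Y chromosome FISH on male-into-female grafts, or EdU-labeled donors. And yes, be cautiously excited once the GFP-only control is clean.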